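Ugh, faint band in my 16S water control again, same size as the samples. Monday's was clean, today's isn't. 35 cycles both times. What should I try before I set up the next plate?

My best bet is a little bacterial DNA in the water or reagents. At 35 cycles, that background sits right at the edge of visibility, so it can come and go between runs. Primer dimer wouldn't match your product's size.

- For reagent background, use fresh water and primer aliquots, and drop to 25 to 30 cycles if your samples still amplify.
- For splashes from neighbouring wells, spin plates before opening, use filter tips and leave a gap around the control. Rerun today's control beside empty lanes to exclude gel spillover.
- For amplicon carryover, clean the bench and racks with fresh 10% bleach, rinse, and use pipettes that never touch PCR products.

Before the next plate, run four water controls with the current reagents and four with fresh ones, plus a typical sample, at both 30 and 35 cycles. Bands only with the old reagents mean you should bin those aliquots. Faint bands in both sets at 35 alone suggest ordinary background, while an entirely clean set of controls points to a one-off splash. If they persist at 30, try another master mix lot and setup area.

If your samples are much brighter than the control, today's plate is probably usable. If they're faint too, repeat it. Either way, sequence the control and an extraction blank alongside them.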